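Evidence that a process has started overstates success whenever finishing requires something more. Stem cells may acquire both identity markers of pancreatic progenitors and still give few insulin-making cells, possibly because they have been patterned partly as intestine. Counting marked cells exaggerates the usable supply.

Similarly, cytomegalovirus treated with an entry inhibitor may attach normally to chilled cells but be poorly retained by warm ones. The cold test possibly registers only initial tethering, and so makes attachment seem intact.

**Worked case**

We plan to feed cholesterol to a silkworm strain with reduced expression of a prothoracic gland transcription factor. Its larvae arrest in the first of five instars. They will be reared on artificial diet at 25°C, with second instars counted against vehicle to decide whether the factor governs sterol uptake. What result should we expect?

The second instar, like the markers or the tethered particles, shows only a start, with the later molts still untested. Cholesterol may well beat vehicle whether or not uptake is faulty. It does so in Drosophila with broadly reduced ecdysone enzymes, probably by supplying their remaining activity. In silkworms this is a suspicion to check.

Since one molt cannot be trusted to locate the defect, add 7-dehydrocholesterol, late intermediates and ecdysone, and record the furthest instar. Compare precursors with ecdysone at the third instar or later, after confirming that ecdysone gets larvae there. An uptake defect should allow essentially normal development on cholesterol. A limiting reaction should give a sharp step between compounds, and general weakness a gradual increase.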